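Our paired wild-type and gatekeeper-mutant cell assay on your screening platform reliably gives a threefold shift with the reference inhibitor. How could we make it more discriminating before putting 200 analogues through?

I'd first find out whether threefold is the limit of the assay or of the reference inhibitor. Often the mutant is much more resistant than it looks, but off-target toxicity kills the cells before the full shift appears.

Treat both lines with a dose series for one to two hours and measure a direct phosphorylation marker, or use NanoBRET target engagement. Alongside, run viability on cells that don't need the kinase, such as parental Ba/F3 with IL-3 if that is your system.

- If the target readout shifts much more than viability, and the control cells die at the same doses as the mutant, off-target toxicity is capping the window. Use a more selective reference, or screen with the target readout.
- If the target readout shifts more but the control cells are unaffected, tune the growth assay. Try three seeding densities at 48 and 72 hours, keeping vehicle wells in exponential growth, and reduce serum or growth factors that bypass the kinase. Check that both lines express similar, modest amounts of kinase.
- If both readouts shift threefold, that is probably the true resistance to this compound. Try a reference known to clash with the gatekeeper, or a bulkier substitution if you are free to choose the mutation.

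Also compare untreated phosphorylation of a separate substrate, normalised to kinase level. Cells with a weakened gatekeeper mutant may grow normally by relying on a backup kinase, shrinking the shift for compounds that hit both. This is only a possibility, so if activity is low, plate a selective inhibitor of the suspected backup and a second target inhibitor that spares it. Mutant hypersensitivity to the first and a wider shift with the second would argue for a more active substitution or screening with the target readout.

Precision will help as much as a wider window. Use ten to twelve concentrations in duplicate, with both lines dosed from the same dilution series, constant DMSO and the reference on every plate. Threefold steps suit the first pass, with twofold steps for confirmation. If the lines grow at different rates, add a day-zero reading and use growth-rate-corrected metrics.

Then pilot about twenty varied analogues on two separate days. If Z′ exceeds 0.5 and the ratios repeat within about 1.5-fold, go ahead even if the reference stays at threefold. Rank on potency in both lines as well as the ratio, and keep the control line in the screen, because a ratio near one can mean a compound that overcomes the gatekeeper, one that is simply toxic or, with a weakened mutant, one that also hits a backup.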